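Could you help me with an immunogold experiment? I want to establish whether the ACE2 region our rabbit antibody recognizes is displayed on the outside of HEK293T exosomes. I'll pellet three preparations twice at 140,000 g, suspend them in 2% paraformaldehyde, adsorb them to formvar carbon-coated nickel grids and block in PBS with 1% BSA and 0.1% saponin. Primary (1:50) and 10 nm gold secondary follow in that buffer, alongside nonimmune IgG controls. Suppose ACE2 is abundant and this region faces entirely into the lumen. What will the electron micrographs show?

The deciding ingredient is the saponin. It permeabilizes cholesterol-rich membranes such as those of exosomes, and paraformaldehyde fixation won't prevent that. Because it is present during blocking and both antibody incubations, the reagents can reach luminal epitopes, although the gold conjugate may enter less efficiently. Whole-mount images can't reliably distinguish gold inside a vesicle from gold on top, and nonimmune IgG only measures background. To establish orientation, compare grids with and without saponin, including a luminal marker such as ALIX to check membrane integrity.

As written, expect gold on the exosomes and at their rims, above the IgG control, looking like surface display even though the region faces entirely inward.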